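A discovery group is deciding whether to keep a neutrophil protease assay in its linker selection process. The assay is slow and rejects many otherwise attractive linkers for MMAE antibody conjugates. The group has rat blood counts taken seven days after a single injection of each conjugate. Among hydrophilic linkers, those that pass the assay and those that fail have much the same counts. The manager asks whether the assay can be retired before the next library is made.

**Question 1. What would a quick decision from these counts get wrong?**

It would treat a possible false negative as proof that the assay is useless. Marrow injury in the first week appears chiefly to follow hydrophobicity and nonspecific uptake. Injury linked to cleavage seems to be delayed and cumulative. Hydrophilic linkers can therefore look equally harmless after one injection, even if some would deplete the marrow over a course of treatment.

**Question 2. What experiment should come before the decision?**

The group needs four weekly doses and a late readout. It should choose a cleavable and a resistant linker, ideally stereoisomers, on one nontargeting antibody with about four drugs each. Hydrophobicity and antibody exposure must match. To compare nonspecific binding, it should hold fluorescently labeled conjugates in plasma at 37 °C for 96 hours and quantify high-molecular-weight species by size-exclusion chromatography.

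Five or six rats per arm then receive vehicle or 10 mg/kg of conjugate intravenously on days 1, 8, 15 and 22. Neutrophils and reticulocytes are counted before dosing on days 8 and 22 and again on day 28 or 29, with the late difference between conjugates as the primary outcome. On day 29, sternum and femur are graded for myeloid and erythroid cellularity. Unconjugated MMAE is worth measuring and may be higher with cleavage. Interim necropsies can be skipped, but every dose should be kept.

**Question 3. How should the outcome guide the manager?**

Early similarity followed by greater depletion with the cleavable linker, confirmed in sections, argues for keeping the assay. Normal early counts mean that dosing continues unchanged. A wide early gap calls for rechecking binding and clearance, and severe depletion in both arms calls for a lower dose. No late difference weakens the assay's case, but the schedule has little evidence behind it, so a second pair should be checked before retirement. The answer may not hold for other payloads.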